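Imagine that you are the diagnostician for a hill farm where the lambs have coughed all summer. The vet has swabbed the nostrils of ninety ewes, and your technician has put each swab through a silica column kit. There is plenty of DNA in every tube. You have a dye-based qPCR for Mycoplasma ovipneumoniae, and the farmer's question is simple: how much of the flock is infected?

Most of you would load the extract straight, reasoning that more template means better detection. But what else came off that column? A nostril is full of mucus, debris and host cells, and the extract can still suppress amplification completely.

So give every ewe two wells, one straight and one diluted tenfold, and count either if its melt peak is right. Dilution costs about 3.3 cycles. Whenever it removes a longer delay than that, you come out ahead, and you may find severalfold more positive ewes.

Now subtract the straight Cq from the diluted Cq. An answer well below 3.3 signals inhibition. Also count the animals detected only after dilution, because the worst samples give you nothing to subtract. The evidence here is narrow, so if you see the full shift and no rescues, stay with straight extract.

Have you now counted the carriers? You may still have missed most of them. Ask the vet to swab the nasopharynx, where you collect more target with less background DNA and less inhibition.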